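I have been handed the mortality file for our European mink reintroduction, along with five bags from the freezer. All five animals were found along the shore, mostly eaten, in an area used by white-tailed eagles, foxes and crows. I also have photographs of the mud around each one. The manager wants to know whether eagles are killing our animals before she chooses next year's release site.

Most people would look for bloody wounds first, but those may have been eaten. I'll open the jaws first, because a mink that bit its attacker might still hold feathers. I'll photograph any and have them identified. Eagle feathers there, with no sign of another killer, mean a probable kill, while an empty mouth leaves the question open. Then I'll skin the upper neck and shoulders for talon punctures with bleeding, however sound the skull looks. Cut ribs could just be an eagle's meal. I'm borrowing thin evidence from Arctic foxes, so I'll check those photographs for struggle marks.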